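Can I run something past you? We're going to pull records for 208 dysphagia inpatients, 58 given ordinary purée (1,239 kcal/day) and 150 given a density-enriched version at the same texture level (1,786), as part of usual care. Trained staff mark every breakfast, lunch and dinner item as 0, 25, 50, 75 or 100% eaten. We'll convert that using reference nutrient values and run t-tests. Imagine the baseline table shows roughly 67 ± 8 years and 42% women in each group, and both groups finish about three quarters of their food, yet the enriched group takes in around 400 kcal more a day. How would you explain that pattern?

Energy intake is the energy served multiplied by the fraction eaten. Three quarters of 1,239 kcal is about 929 kcal, and three quarters of 1,786 is about 1,340. The expected gap is therefore about 410 kcal a day, provided that preparation, scoring and patient selection do not distort it.

The enriching ingredients could do more than add energy. Fat, protein or carbohydrate can change flavour, stickiness and fullness, while blending water, thickener and warm holding can change consistency. However, both diets meet the same texture level, and any important penalty in appetite or swallowing should appear as more leftovers in the enriched group. It does not.

Plating and scoring also deserve a look. Purée smears on bowls and spoons, quarter steps are coarse, and reference values assume that the recipe was followed. These errors should largely be shared by both diets. Erasing the gap would require enriched patients to have really eaten about 52% while being scored at 75%, with ordinary purée scored correctly. A one-sided error of nearly a whole category across meals is implausible.

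Finally, diets were assigned in usual care, so age or sex could have influenced consumption. Both are balanced here, leaving them little room to explain anything. Illness severity or the reason for prescribing enrichment could still differ and shift the exact effect, but would have to be masking a similarly large fall in consumption to remove it.

The pattern is best explained by energy density: patients ate about the same share of food that supplied about 44% more energy, with no evident compensatory reduction in eating. The extra 400 kcal is just what that predicts. It should be reported as higher estimated energy intake from meals, since these records do not cover snacks, supplements or nutritional outcomes.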